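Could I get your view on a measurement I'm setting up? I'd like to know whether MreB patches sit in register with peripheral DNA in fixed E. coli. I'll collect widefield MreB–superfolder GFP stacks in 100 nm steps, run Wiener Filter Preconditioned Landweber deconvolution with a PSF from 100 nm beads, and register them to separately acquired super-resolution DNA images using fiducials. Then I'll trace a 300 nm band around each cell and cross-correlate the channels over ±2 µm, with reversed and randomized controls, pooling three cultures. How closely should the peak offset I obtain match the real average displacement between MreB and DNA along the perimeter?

The peak offset depends on relative positions, so the relevant errors are those that move one channel consistently along the perimeter. Unequal resolution does not do this by itself, since symmetric blur broadens a correlation peak without displacing it.

Deconvolution deserves consideration because the beads differ from the sample in size and optical surroundings. A mismatched PSF can cause ringing, merge patches or sharpen noise. However, 100 nm beads are well below the widefield resolution, and a bacterium is too thin to add much aberration. The remaining lateral errors should be mostly symmetric, and the algorithm never sees the DNA image. To bias the peak, it would have to move patches consistently clockwise or anticlockwise across differently oriented cells, which is implausible. Comparison with undeconvolved stacks provides a simple check.

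Fiducials also differ from the cells in height and possibly colour, leaving a registration error of roughly 10–40 nm. Here the cancellation is real: a uniform translation advances the signal along one flank of a closed trace and delays it along the other. It therefore mainly broadens the peak.

The same geometry limits what average displacement means. Real offsets in opposite directions also cancel, or produce shoulders if large enough. This preserves a signed average for a roughly symmetric distribution, but does not measure the mean distance from each patch to its nearest DNA.

Given a clear single peak above the controls and a consistent tracing direction, the measured offset should match the real signed average displacement to within a few tens of nanometres, as a rough estimate, with no appreciable bias from deconvolution. A peak near zero would support registration on average, while a reproducible shift of 100 nm or more would be difficult to attribute to processing.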